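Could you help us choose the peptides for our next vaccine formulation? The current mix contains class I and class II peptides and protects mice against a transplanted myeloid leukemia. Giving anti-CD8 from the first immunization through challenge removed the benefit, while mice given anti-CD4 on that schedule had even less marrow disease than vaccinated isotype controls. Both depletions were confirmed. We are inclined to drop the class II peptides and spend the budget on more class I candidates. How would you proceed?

Keep the class II peptides for now. Dropping them assumes that anti-CD4 acted only on the host, but myeloid leukemias can express CD4. Direct killing could have outweighed the loss of useful helper cells, so their role is undetermined.

First, stain your challenge cells and leukemia from untreated marrow with both depleting clones. Block Fc receptors, exclude dead cells and host leukocytes, and run isotypes and splenocytes.

Next, compare anti-CD4 with isotype in unvaccinated mice. If disease slows, repeat in hosts lacking T cells, where a persisting effect points toward direct action over regulatory T cell removal.

If the leukemia is CD4 positive, make a Cd4 knockout line. Confirm that it engrafts, is still controlled by vaccination and no longer responds directly to the antibody. No baseline subtraction can reliably repair your existing data in that case.

Using a negative line, cross vaccine or control with anti-CD4 or isotype. Calculate protection under each antibody as control minus vaccinated mean log burden. If depletion reduces it, retain the helper peptides. Otherwise, compare formulations with and without them before committing.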